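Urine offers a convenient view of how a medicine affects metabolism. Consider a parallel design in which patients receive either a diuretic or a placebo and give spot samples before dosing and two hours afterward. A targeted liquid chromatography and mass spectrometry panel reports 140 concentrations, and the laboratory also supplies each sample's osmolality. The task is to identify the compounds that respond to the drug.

The customary approach is to fill gaps with a small constant and divide everything by osmolality, but this can manufacture drug effects. A diuretic dilutes urine, while constants and instrument background stay fixed. If osmolality drops threefold, those values appear to triple in treated patients. Creatinine correction has the same weakness.

Two checks must therefore precede division. First, establish that each compound is still quantifiable. Examine its peaks in the most dilute specimens, and count results below the quantification limit for each arm and time. Where failures are widespread, drop the compound or the affected comparison. Flag and retain occasional low readings, and treat nondetects as censored, meaning known only to lie below a limit.

Second, plot log raw concentration against log osmolality, overall and within each arm and time. Slopes near one justify division. Nearly constant compounds belong in a separate, undivided analysis. No cutoff has been validated, so weigh slope uncertainty and assay precision.

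Divide the remaining concentrations by osmolality and model their logarithms, revisiting any response that resembles 1/osmolality.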